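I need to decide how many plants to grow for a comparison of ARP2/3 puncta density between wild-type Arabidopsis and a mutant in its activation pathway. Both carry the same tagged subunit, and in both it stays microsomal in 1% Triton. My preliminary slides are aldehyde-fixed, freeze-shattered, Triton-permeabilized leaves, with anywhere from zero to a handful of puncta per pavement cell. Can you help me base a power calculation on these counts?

Those counts could mostly reflect washout, which extra plants will not correct. Aldehyde-fixed cells can lose ARP2/3 to detergent regardless of its behavior in microsomes.

**First, secure the complex.** Prepare PEM (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9) with 0.05% Triton. Pre-fix leaves in it for 20 minutes at room temperature with newly diluted 400 µM MBS, an amine-to-sulfhydryl crosslinker. Only then introduce aldehydes, using 2% formaldehyde and 0.5% glutaraldehyde with 200 µM MBS for one hour. Rinse, shatter and permeabilize in 0.1% Triton for another hour, then quench with glycine and stain. Do not drop MBS in favor of saponin, as that swap lacks supporting data.

**Next, check the preparation.** The benefit has only been described qualitatively, so include minus-MBS and tag-free leaves under constant imaging conditions. Co-label actin to find opened cells and judge preservation, which can be poor in activation mutants.

**Finally, size the experiment.** If both genotypes preserve well, use the between-plant variance of the new densities. Interpret puncta as localization only, since they persist when activation is disrupted.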